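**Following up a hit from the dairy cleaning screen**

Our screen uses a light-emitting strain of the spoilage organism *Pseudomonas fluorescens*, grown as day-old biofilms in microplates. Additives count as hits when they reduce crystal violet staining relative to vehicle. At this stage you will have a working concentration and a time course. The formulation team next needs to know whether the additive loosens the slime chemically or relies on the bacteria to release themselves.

Most people would first add 0.02–0.2% sodium azide and repeat the assay. Such preservative doses can leave an established biofilm active, making an additive that depends on the cells appear to work without them. *Salmonella* biofilms in dilute broth need roughly 6% (w/v) for 2 hours. That figure has limited support and may not transfer to *Pseudomonas*, so steps 2 and 3 matter most.

1. **Dissolve azide in the assay medium.** This keeps nutrients comparable. For 6%, make 0.60 g up to 10 mL. That amount is potentially lethal, so use the fume hood and collect all waste.
2. **Titrate on established biofilms.** Replace spent medium with 0.5–10% azide, keeping some wells azide-free. Read luminescence every 15 minutes, preferably overnight, because a single reading can miss a rebound.
3. **Select the mildest sufficient treatment.** Take the lowest dose and shortest exposure that hold the signal at background for the entire assay, since the cells must be able to recover.
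4. **Pretreat, then set up four groups.** Apply additive or vehicle, each with or without azide. Maintain the full dose in the azide groups, because inhibition lifts on removal.
5. **Incubate for 2 and 4 hours.** Follow a parallel plate to verify that suppression holds with additive present.
6. **Wash, then stain with crystal violet.** Residual azide releases toxic hydrazoic acid in acidic solutions. Subtract blanks and calculate percent remaining as 100 × additive absorbance / matched vehicle absorbance.
7. **Check the controls.** Azide alone must preserve biomass. Equimolar sodium chloride (5.4% for 6% azide) tests for salt effects, and viable counts test survival, which light cannot establish.
8. **Interpret both conditions together.** Dispersal that is blocked by azide and restored by removal points to active cells. Dispersal during verified suppression suggests a metabolism-independent action. If neither disperses, check viability and test the additive on unexposed biofilms before concluding anything.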